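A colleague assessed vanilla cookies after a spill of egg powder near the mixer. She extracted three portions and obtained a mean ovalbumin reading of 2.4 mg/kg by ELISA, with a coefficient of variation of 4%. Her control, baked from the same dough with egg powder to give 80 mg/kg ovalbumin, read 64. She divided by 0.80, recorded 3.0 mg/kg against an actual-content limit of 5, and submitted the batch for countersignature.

I cannot countersign yet. The control matches the dough and the bake, but its concentration is sixteen times the limit. Trace ovalbumin in cookies may be recovered at only about 35–40%, which would make this batch 6–7 mg/kg. Anything below 48% (2.4 divided by 5) means failure. The small coefficient of variation shows repeatability and cannot exclude a loss common to every portion.

The low-level figure is thinly supported and its cause is unknown, so it justifies a hold while she determines recovery herself.

She should prepare a blank and doughs that finish at approximately 2.5, 5, 10 and 25 mg/kg, dispersing the egg through a diluted premix before baking. Each assigned value is the ovalbumin added divided by the baked mass. After several extractions per level, run with the samples, she should divide each mean reading by its assigned value. If these recoveries are constant, one factor will serve over that range. Otherwise she should interpolate between adjacent references.

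Approval requires the batch to read below a separately prepared 5 mg/kg control by more than the measurement uncertainty.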